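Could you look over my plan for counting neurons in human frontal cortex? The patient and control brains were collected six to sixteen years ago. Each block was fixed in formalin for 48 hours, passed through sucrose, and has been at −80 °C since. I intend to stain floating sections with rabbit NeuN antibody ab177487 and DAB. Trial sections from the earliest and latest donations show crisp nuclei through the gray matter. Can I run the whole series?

Yes, go ahead with ab177487. Old collections cause trouble when the tissue has spent those years in formalin. In that case, this antibody can fail from about five years, and you would choose one with demonstrated performance, whatever its clonality, such as ab104224 at 1:5,000, which can work out to about twenty. Long immersion also tends to lower NeuN, Iba1 and Nissl intensity and can raise GFAP.

Your blocks, however, all left formalin after 48 hours. Years in the freezer add no fixation time, and your trial sections show the expected pattern. You need neither a replacement antibody nor a fixation covariate.

Keep the retrieval and dilution from your trial. Mix patients and controls in every batch, include a section without primary antibody, and use one DAB development time. Count blind to diagnosis with a consistent sampling scheme, then compare the groups using one value per donor. Experience with these antibodies differs among laboratories, so carry a section from a successful trial block through each run as your ordinary positive control.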